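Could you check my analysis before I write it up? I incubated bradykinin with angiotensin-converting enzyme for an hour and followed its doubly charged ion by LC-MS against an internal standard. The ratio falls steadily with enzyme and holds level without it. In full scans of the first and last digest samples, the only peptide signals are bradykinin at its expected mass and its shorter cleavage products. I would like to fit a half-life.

Go ahead with the ion you recorded. Extra ions need adding when some full-length peptide oxidizes during incubation, typically at methionine, and so leaves the monitored mass without being cut. Your scans of the digest itself show no such forms, so there is nothing to add.

Divide each peptide-to-standard ratio by its starting value, fit the fraction remaining to exp(−kt), and check that the curve follows the points. Report ln(2)/k as the half-life, together with the enzyme concentration. The fragments and steady control support reading this loss as cleavage.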